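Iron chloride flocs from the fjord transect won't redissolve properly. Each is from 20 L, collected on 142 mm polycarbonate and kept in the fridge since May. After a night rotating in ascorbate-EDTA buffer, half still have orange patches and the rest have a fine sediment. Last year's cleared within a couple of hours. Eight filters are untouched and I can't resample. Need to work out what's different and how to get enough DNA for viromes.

My best bet is the buffer, and your DNA is probably recoverable. Check these in order:

- Ascorbate may have oxidized, or the pH drifted. Make fresh 0.2 M ascorbate, 0.1 M EDTA, 0.2 M MgCl₂ and 0.125 M Tris, at pH 6 to 6.5.
- There may be too much iron. Compare last year's dose and allow 1 mL per mg Fe, usually 20 mL per filter.
- Aged or dried flocs dissolve slowly. Try oxalate in place of ascorbate.
- The sediment may be fjord silt, especially if gray. Spin gently and keep both fractions.

Leave the eight untouched, cold and damp. Split one failed sample between fresh ascorbate and oxalate buffers, then compare DNA yields. If neither works, extract filter and sediment with a soil kit, accepting more nonviral DNA.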